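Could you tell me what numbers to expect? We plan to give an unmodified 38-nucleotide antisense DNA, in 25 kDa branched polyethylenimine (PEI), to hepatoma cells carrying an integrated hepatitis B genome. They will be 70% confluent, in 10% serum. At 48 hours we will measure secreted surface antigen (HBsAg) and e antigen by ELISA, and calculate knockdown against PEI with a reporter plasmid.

Your reference differs from your treatment in the kind of material delivered, as well as in sequence. Adding a substance can have consequences unrelated to its designed function, and these look specific unless the control has them too. On peptide arrays, even a phosphatase unable to catalyse anything can reduce phosphate staining compared with buffer. Nobody knows why, but those spots would pass for substrates.

Your counterpart to that inactive enzyme is PEI carrying a meaningless 38-mer. Expect such a complex to leave HBsAg at around 40–50% of untreated, with e antigen and viability near normal, although those figures rest mainly on one cell line. Your plasmid wells should stay near 100%, so you will probably see apparent knockdown even if your sequence does nothing.

The effect needs short DNA and PEI together, so testing them separately won't help. Use a non-targeting, single-stranded, unmodified 38-mer at the same dose and mass ratio, and divide by its signal. If it leaves 45% and yours leaves 27%, specific knockdown is 1 − 27/45, or 40%, rather than 73%. Report both readings, and repeat with a carrier whose control stays close to untreated.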